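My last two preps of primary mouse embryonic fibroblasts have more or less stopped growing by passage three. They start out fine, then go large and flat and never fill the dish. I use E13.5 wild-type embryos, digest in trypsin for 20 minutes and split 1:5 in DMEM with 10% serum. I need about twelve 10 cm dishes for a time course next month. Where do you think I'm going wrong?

That sounds like premature senescence, most likely from splitting too thinly, compounded by atmospheric oxygen. Your embryo age and digestion time are reasonable.

Start afresh, since the flat cells won't recover. Mince finely, plate one embryo per 10 cm dish, and split 1:2 or 1:3 at 80 to 90% confluence. Use 3 to 5% oxygen if available. If dense cultures still stall, test for mycoplasma and try another serum lot.

Three embryos split 1:3 twice should give about 27 dishes at passage two within roughly ten days. Prep the whole litter now, freeze at passage one, and thaw enough a week before the time course to run it by passage three. Test one vial early, leaving time to buy low-passage MEFs if needed.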